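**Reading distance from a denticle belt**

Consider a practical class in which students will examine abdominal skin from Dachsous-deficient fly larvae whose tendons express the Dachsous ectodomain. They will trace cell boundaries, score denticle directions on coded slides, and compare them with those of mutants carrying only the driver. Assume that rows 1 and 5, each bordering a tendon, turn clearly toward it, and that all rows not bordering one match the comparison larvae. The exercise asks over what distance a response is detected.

Denticles turn when the cells making them respond to protein presented by the tendon. Mutant skin can also show slight shifts two cells away, even without the binding partner, and these count toward range only if they clearly exceed a partner-lacking control and follow the intervening row.

Here every altered row borders the source, leaving no remote shift to explain. The driver-only comparison is adequate for such clear neighbouring responses. Students should therefore take the farthest altered row in the ordinary way and conclude that the detected range is one cell.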